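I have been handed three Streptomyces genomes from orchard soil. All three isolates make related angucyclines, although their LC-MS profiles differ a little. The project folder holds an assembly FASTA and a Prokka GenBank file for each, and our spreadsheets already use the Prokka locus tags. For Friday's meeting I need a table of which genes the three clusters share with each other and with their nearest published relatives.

Loading the GenBank files into antiSMASH would keep our tags, but can I trust their gene lists? Prokka finds RNAs first and by default drops coding sequences that overlap them. Even a dubious antisense tRNA could cost me an enzyme, which I would then blame for the LC-MS differences. Switching on gene finding won't help, since antiSMASH skips it for annotated records.

So I'll start from each bare assembly:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir orchard1 orchard1.fasta`

The published relatives could have the same hole, so their DNA gets the same treatment, with curated names retained. I'll match genes by protein similarity and order, then restore our tags by coordinates and strand, flagging disagreements.

Every empty cell needs tblastn and a look between the expected neighbours. If a lone tRNA occupies a gene-sized gap, I'll rerun Prokka with `--cdsrnaolap`. An intact, conserved frame there goes down as present with an annotation conflict. Positions beyond contig ends stay unresolved.

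I don't know how common this loss is, and a recovered frame won't prove enzyme activity.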